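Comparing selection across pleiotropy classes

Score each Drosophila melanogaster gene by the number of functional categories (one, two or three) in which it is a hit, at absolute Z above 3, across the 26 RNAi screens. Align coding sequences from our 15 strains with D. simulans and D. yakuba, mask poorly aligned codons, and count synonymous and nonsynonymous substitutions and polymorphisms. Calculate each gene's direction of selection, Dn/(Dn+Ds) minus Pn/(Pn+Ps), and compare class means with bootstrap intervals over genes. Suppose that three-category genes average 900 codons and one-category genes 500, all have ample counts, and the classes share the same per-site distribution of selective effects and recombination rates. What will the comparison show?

Besides pleiotropy, your classes differ in length, so the three-category genes will have roughly 1.8 times as many substitutions and polymorphisms. That would matter if you counted genes passing a McDonald–Kreitman significance test, because longer genes have more power. Direction of selection, however, is a difference between two proportions. Multiplying all four counts by 1.8 leaves it unchanged, and the extra counts only reduce its sampling error, by roughly a quarter. With ample counts, you also avoid selectively dropping short genes because their denominators are zero.

I would next ask whether the biases in the statistic really cancel between classes. Weakly deleterious variants inflate nonsynonymous polymorphism and pull the score down, but with the same strains and the same distribution of selective effects, they should do so equally. Longer genes can experience slightly more interference between linked sites and tend to have weaker codon bias. To separate the classes, these effects would have to shift the nonsynonymous share differently in divergence and polymorphism. With matched recombination and less than a twofold length difference, any residual should be small beside the variation among genes.

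The comparison should therefore show essentially equal class means, with a bootstrap interval for their difference that usually includes zero. The shared mean need not be zero, and could be negative because of segregating deleterious variants. Individual long genes will have more precise scores, although their class interval may still be wider if it contains fewer genes. Length alone will not create an apparent link between pleiotropy and positive selection.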